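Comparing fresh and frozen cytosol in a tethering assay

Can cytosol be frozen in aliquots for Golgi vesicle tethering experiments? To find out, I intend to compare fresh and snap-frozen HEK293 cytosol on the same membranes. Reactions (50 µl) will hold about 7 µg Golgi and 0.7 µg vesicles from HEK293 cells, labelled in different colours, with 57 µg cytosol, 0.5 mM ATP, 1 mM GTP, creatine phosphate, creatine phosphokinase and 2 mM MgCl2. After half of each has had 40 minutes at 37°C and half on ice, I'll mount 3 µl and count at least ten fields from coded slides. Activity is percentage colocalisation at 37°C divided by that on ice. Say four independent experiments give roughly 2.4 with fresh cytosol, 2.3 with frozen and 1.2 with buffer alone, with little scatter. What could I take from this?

The obvious reading is that snap-frozen cytosol supports tethering about as well as fresh. Both raise colocalisation to a little over twice the ice value, and the difference between 2.4 and 2.3 is small beside the gap between either and buffer.

That reading could be undone if warming alone made the membranes sticky. A ratio of 37°C to ice would then be high whether or not the cytosol worked, and fresh and frozen would match even if freezing had destroyed the activity. For this to explain your result, however, membranes warmed without cytosol would also have to give a ratio near 2.3. They give 1.2. Warming alone, including any contribution from tethering factors already on the membranes, therefore adds only about 20% to the ice value, and most of the increase requires cytosol. That background is also shared by the fresh and frozen reactions, since they use the same membranes.

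Subtracting the buffer value leaves 1.2 for fresh cytosol and 1.1 for frozen, so frozen cytosol gives roughly 90% of the cytosol-dependent signal. With four independent experiments, coded slides and little scatter, a large loss under these conditions is unlikely, although I would not treat the 0.1 difference as a precise measure of damage.

The straightforward reading holds. At 57 µg per reaction, snap-frozen cytosol is a good substitute for fresh, and you can freeze it in single-use aliquots for this assay.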